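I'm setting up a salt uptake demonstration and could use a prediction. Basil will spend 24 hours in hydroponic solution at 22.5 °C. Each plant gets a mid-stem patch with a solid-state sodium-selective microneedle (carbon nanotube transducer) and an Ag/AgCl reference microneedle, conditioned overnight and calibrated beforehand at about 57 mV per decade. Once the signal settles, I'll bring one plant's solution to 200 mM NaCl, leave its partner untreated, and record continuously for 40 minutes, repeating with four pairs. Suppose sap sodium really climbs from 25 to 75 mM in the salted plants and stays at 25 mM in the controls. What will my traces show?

I'll start with the size of the signal. A rise from 25 to 75 mM is 0.48 decades, which gives about 27 mV at 57 mV per decade. Higher ionic strength might trim a millivolt or so.

Could drift create or hide that? Water entering the membrane and wound material coating the needles can both move the baseline. However, overnight conditioning takes care of most hydration, and the hydrophobic, high-capacitance nanotubes stabilize the potential. Once settled, I'd expect roughly a millivolt or two over the recording. Cancelling the response would take about 40 mV per hour, and the untreated partners would expose any shared drift that large.

I also wonder about the chloride arriving with the sodium, since bare Ag/AgCl responds to it. If sap chloride tripled too, an exposed reference would roughly double the apparent response. Reference microneedles normally have a chloride-loaded coating to prevent this. If the calibration used this same needle pair in NaCl standards, it already settles the matter, because an exposed reference would have given nearly 115 mV per decade. If it used a separate reference, I'd repeat it once with the patch's own.

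The salt also draws water from the plant, so the basil may droop and tug on the patch. I'd support the stem, but embedded needles should stay wet over 40 minutes, and lost contact would give noise or jumps rather than a smooth climb.

So I expect the four salted traces to rise by roughly 26 to 27 mV, corresponding to about 25 to 75 mM, while the controls stay nearly flat around 25 mM. The rise should follow a lag, probably of several minutes, as sodium travels up the stem. Its timing will vary with transpiration, and it will plateau only if sap sodium levels off within the recording.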